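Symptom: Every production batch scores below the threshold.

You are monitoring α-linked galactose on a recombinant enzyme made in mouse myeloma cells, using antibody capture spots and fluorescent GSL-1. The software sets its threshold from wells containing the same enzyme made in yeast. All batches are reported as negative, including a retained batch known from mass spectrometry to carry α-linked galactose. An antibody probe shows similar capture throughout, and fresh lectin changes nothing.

Likely cause: The yeast wells may be binding lectin and raising the threshold. GSL-1, like ECL and EEL, can recognize yeast-made protein on which only high-mannose N-glycans are detectable. At some inputs, its signal can surpass that of a galactosylated version.

Check: Compare raw yeast signals with buffer-only spots across a dilution series. Reports of this behavior are few and inconsistent, so confirm it on your own slides. Signal loss after Endo H implicates high-mannose or hybrid glycans. Inhibition by free galactose shows only that the lectin's binding site is involved.

Fix: Digest the myeloma-made enzyme with α-galactosidase plus α-N-acetylgalactosaminidase, keeping a mock-treated portion. Verify removal independently and recheck capture. If the digested wells read near buffer, enter their mean plus three standard deviations as the threshold. Rescore the batches, accepting as positive those that exceed it and lose signal when digested.

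Prevention: Qualify controls by measured binding for each lectin. Yeast material remains usable with any lectin for which it tests negative.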